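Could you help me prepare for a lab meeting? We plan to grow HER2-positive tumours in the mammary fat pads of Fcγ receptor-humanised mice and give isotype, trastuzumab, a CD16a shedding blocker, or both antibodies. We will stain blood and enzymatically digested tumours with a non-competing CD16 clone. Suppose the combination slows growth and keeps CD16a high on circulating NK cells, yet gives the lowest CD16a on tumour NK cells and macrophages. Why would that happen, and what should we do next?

That split occurs with F9H4 and cetuximab in subcutaneous LLC1-hEGFR tumours in humanised mice, and its cause is unsettled. Internalisation or cytokines may contribute. It could also still be shedding, through incomplete blocker occupancy or during digestion. Staining cannot separate these possibilities, and your antibody and tumour site may behave differently, so I would work in this order.

First, confirm that trastuzumab alone lowers the percentage of CD16a-positive blood NK cells relative to isotype. Some antibodies can raise it without any blocker. If there is a loss and the combination prevents it, you have evidence of systemic activity, though no proof that cleavage has stopped.

Next, run blood aliquots through your tumour digestion with and without an ADAM17 inhibitor, keeping undigested blood for comparison. If digestion lowers CD16a or erases the rescue, fix the processing before interpreting the tumours. If it does neither, measure blocker occupancy in the tumour before pursuing other mechanisms.

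With blood rescue and slower growth, keep the blocker and present the tumour fall as unexplained.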